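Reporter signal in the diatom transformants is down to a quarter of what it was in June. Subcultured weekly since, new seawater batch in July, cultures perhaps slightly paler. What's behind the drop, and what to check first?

My best bet is that the July seawater has left the cultures in poorer condition, given the timing and the paler color. Nutrient limitation or a salinity shift can cut both cell yield and expression per cell. First, count cells and measure signal per cell in mid-exponential phase, alongside wild type. If it matches June on that basis, the cultures are just thinner or at a different growth stage.

The causes worth considering, in order, are these:

- The medium has changed. Check salinity and pH (about 8), and confirm that nitrate, phosphate, iron and trace metals, vitamins and any required silicate went in. Pale wild type would support this, as would low Fv/Fm (healthy is around 0.6). Fresh stocks and different seawater should fix it. The nitrogen source matters especially with a nitrate reductase promoter, which ammonium represses.
- Expression has been lost over serial subculture. Silencing, overgrowth by weak expressers or episome loss is likelier if the lines aren't clonal or selection has lapsed. Replate on fresh selective agar and screen 12 to 24 colonies. For a fluorescent reporter, flow cytometry will show whether a negative subpopulation has appeared.
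- The light or the assay has drifted. Measure irradiance at the shelf, since brighter light makes cells paler and can alter fcp promoter activity. Sample at the same point in the light cycle, and check instrument settings and, if used, fresh substrate.
- The cultures are contaminated. Look under the microscope and streak on marine agar, then reisolate if needed.

The deciding experiment is to split two transformants and wild type into the current medium and into medium made with the old seawater or artificial seawater, at equal starting density. Compare after one or two passages. Recovery implicates the seawater, while healthy color with persistently low signal points to the lines.

In that case, return to a June stock or plate if one exists, or reclone, and freeze the best isolates. Retransform only if no bright clones remain.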